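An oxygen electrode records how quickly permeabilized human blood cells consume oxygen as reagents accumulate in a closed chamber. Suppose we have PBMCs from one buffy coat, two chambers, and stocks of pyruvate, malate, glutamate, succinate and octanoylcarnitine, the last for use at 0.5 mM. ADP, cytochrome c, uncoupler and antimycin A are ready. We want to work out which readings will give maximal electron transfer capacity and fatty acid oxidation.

Each plateau reflects the net effect of everything added so far, and a fuel can also inhibit. Let R be antimycin-resistant consumption and E the capacity on pyruvate, malate, glutamate and succinate. At optimal uncoupling, the reading is J1 = E + R.

Adding every fuel assumes that the next reading cannot be lower. Yet octanoylcarnitine can reduce uncoupled PBMC flux by some fraction f, giving J2 = (1 − f)E + R. The final plateau then misses capacity by fE.

It follows that E = J1 − R, measured without octanoylcarnitine, and f = 1 − (J2 − R)/(J1 − R). The evidence is too sparse to supply f, so estimate it close to the injection, with a vehicle control for drift.

Because J2 − J1 mixes any stimulation with inhibition, it cannot measure fat oxidation. That requires a baseline with little competing fuel. In the second, coupled chamber, read J3 with ADP and 0.1 mM malate. Add octanoylcarnitine, then cytochrome c, and read J4. Fatty acid oxidation is J4 − J3.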